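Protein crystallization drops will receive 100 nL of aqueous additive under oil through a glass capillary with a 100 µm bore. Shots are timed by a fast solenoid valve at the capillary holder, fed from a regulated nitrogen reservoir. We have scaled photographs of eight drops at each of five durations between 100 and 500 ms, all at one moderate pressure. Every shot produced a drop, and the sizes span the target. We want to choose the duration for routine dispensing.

We will use an ordinary calibration of volume against duration at the existing pressure.

A different search would be needed if each pulse started a pump motor and we wanted its smallest drop. Pressure would then build during the shot, and a weak drive could cross the capillary threshold erratically, favoring maximum pressure and very brief pulses. Here the gas is already pressurized, and the valve applies it quickly compared with our shortest duration. There is no motor start-up to overcome, and raising the pressure would simply increase flow and risk jetting.

Each photographed diameter will be converted with V = πd³/6. We will calculate the mean and standard deviation at each duration t, fit V = a + bt, and inspect the residuals for curvature. If the line is adequate, the working duration will be (100 nL − a)/b. Eight fresh drops will confirm the mean dose and its precision. We will repeat the calibration after any change of capillary, additive or regulator setting.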